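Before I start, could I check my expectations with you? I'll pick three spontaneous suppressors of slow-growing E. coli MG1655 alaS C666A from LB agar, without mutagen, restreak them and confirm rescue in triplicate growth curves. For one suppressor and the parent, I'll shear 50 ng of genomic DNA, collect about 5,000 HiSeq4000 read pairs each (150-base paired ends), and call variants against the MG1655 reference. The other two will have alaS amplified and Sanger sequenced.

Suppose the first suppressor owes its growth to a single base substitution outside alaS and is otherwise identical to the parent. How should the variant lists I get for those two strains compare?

The number that stops me is 5,000 read pairs. At 300 bases per pair, that is 1.5 million bases over a 4.6 million base genome, or roughly 0.3-fold coverage per strain.

Could you still catch the substitution? With randomly placed reads, about 72% of positions get no read at all. Only about 4% get two or more, and roughly 0.4% get three or more, which is still thin support for a call. So the causal base will probably go unread, and if it is read once, it will be hard to distinguish from a sequencing error.

That means you won't get two matching lists with one extra entry in the suppressor. With normal filters, both will be empty or nearly so, and even the known alaS C666A change will almost certainly be missing. With loose filters, you'll get two largely non-overlapping lists dominated by errors. A variant could then look specific to the suppressor just because the parent had no read there, and you could credit the wrong gene. Sanger sequencing alaS in the other two isolates won't fill that gap.

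I'd aim for about 500,000 to 800,000 pairs per strain, giving roughly 30- to 50-fold coverage, for which 50 ng of DNA is ample. Then both lists should contain C666A and any shared background differences, with one additional substitution in the suppressor.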